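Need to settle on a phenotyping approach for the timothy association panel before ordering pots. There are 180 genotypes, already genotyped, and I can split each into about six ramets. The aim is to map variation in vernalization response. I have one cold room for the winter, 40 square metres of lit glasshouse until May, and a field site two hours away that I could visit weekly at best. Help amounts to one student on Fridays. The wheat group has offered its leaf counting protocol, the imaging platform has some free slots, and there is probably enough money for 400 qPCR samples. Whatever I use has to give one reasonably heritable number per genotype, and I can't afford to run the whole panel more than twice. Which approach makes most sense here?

I'd use days to heading in the glasshouse, with three chilled and three unchilled ramets per genotype. Your number is the difference between treatments, estimated with a mixed model. The 1,080 one litre pots will fit.

Chill for ten weeks at 5 °C in short days, holding controls in warm short days and splitting them later to match size. Move everything by early February into randomized blocks at 18 °C and 16 hours, since longer days can mask the response. Score twice weekly with barcodes for about 100 days.

Treat nonheaders as censored, and if they are common, map the proportion heading instead. Use your second run as a repeat.

Decline the wheat protocol, because final leaf number in timothy often barely changes even when cold greatly speeds heading, so you would miss many responders. Imaging helps only if it detects heads reliably, as stems can elongate without flowering. Skip the field, where everything gets chilled, and save qPCR for the extremes.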